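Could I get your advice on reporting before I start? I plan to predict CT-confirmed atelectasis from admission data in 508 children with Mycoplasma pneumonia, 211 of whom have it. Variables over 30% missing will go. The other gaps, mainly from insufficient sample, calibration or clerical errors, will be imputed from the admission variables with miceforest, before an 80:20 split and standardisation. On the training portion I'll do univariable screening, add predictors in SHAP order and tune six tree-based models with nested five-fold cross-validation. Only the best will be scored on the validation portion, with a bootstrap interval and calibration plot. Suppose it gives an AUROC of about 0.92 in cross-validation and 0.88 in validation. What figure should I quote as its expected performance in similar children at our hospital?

It helps to follow one child through this. Blood is drawn at admission, the illness and its treatment carry on, and at some point a CT records whether lung has collapsed. Provided the predictors really come from admission, nothing learned at the scan flows back into them. Your figure will apply to children selected for CT as these were.

One worry is that imputation could manufacture a pattern that the trees then learn. To inflate performance much, the filled values would have to carry outcome information unavailable for a new child. You are imputing from admission variables alone, and a short sample or calibration fault has little to do with what happens in the lung. Imputing before the split does let validation children slightly influence the filled training values, but their outcomes never enter, so I would expect a negligible effect beside the sampling error. Fitting the imputer on the training portion is tidier, but is unlikely to change your result.

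Selection matters more for the cross-validation figure. If screening and SHAP ordering use the whole training portion, the outer folds have already helped to choose the predictors, and picking the best of six models adds some optimism. That could explain part of the fall from 0.92 to 0.88, as could chance. Neither choice uses the validation outcomes, because you score only one model there, once.

Quote the validation AUROC of 0.88 with its bootstrap interval. With about 102 children, some 42 of them with atelectasis, I would roughly expect a 95% interval of 0.81 to 0.95. Describe it as internal validation in children with Mycoplasma pneumonia who had CT at your hospital, show the calibration plot alongside, and report 0.92 only as a development result.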